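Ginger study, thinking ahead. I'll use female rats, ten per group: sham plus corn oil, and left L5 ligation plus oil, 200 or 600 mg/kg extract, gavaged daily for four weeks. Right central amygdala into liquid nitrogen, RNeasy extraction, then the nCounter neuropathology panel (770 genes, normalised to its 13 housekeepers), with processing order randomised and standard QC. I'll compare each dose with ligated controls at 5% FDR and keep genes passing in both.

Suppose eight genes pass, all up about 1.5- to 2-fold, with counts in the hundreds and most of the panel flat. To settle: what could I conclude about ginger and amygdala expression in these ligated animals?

The first question is whether the measurement could manufacture eight increases. The nCounter probes count transcripts without reverse transcription or amplification, and counts in the hundreds are normally well above background. Counting noise at that level is roughly 5 to 10% per sample and smaller for a mean of ten, far below a 50 to 100% rise. Normalisation could create such a rise only if the 13 housekeepers collectively fell by a third to a half, which would lift most of the panel too. The flat majority argues strongly against that. The FDR threshold addresses selection from 770 genes, although the two dose comparisons share controls and are not independent replications.

Corn oil and daily gavage are not biologically inert, since one supplies fatty acids and the other causes stress to which the amygdala responds. However, the ligated controls receive both. Provided that the extract is given in the same oil volume, neither explains the difference.

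Tissue handling could matter if dissection included different amounts of neighbouring nuclei, or if freezing and column extraction favoured certain transcripts. Such a bias would have to track treatment in both dose groups. With the same region sampled, rapid freezing and randomised processing, that is unlikely, and any ginger constituents reaching the brain should be removed during the column washes.

The supported conclusion is that four weeks of ginger extract raises the abundance of these eight transcripts about 1.5- to 2-fold in the right central amygdala of ligated female rats, at both doses, with no broad change detected across the panel. Comparison with the sham group will show whether this restores expression lowered by ligation or represents a separate effect. The result does not by itself establish direct action in the brain or a role in pain relief.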